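A weighted mesh basket can't be trusted to keep hydrogel microneedles in skin under a liquid drug reservoir. I've been reading that the array can lift out, lose the skin's water that swells it, and deliver nothing. The drug then looks unable to cross.

My other reading concerned cultured gut glands, which can come unstuck in magnesium-free buffer, probably because their adhesion proteins need the ion. Losing them during stimulation inflates the apparent percentage of hormone secreted. Each time, a hold that sufficed at setup gives way in the working liquid, and the number gets a biological explanation.

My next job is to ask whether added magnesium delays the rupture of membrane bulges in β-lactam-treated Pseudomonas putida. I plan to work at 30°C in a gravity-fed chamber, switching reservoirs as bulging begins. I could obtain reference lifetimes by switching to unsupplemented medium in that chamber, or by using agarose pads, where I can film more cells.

My bulges correspond to the needles and glands: they must stay put while liquid passes. The direction of error I have to take from cephalexin-treated E. coli, where attached bulges grow until they burst, while detached ones stall and survive. I only suspect this in Pseudomonas, but it could make useless magnesium look protective.

So I'll use the chamber reference. Even mild flow can lengthen measured lifetimes, probably partly by detaching bulges, and pads would leave that uncontrolled. I'll match the drug, flow rate and switching time. I can't clamp a bulge as one clamps microneedles, so I'll film every two seconds and log separation as an outcome of its own. For both media I'll report the detached fraction, with lifetimes calculated with and without those bulges. Finally, I'll plot radius against time for the longest survivors, where plateaus after separation would implicate detachment.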